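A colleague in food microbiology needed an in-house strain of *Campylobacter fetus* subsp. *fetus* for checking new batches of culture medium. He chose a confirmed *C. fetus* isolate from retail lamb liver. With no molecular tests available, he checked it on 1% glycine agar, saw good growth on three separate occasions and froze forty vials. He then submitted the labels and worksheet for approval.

The worksheet does not yet justify the labels. Repeating the plate shows that growth at 1% is reproducible, but subsp. *venerealis*, including biovar intermedius, may keep growing up to 1.1%. The food source does not settle the identity either, and a misnamed control would carry the error into every later batch check.

He should thaw one vial and determine whether it grows above 1.1%. A workable, though unvalidated, range is 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated on the finished medium with its blood. Duplicate plates should receive a McFarland 1 suspension and spend roughly three days at 36–37°C in a microaerobic jar. As the dividing line is not widely verified, he must borrow genetically typed *fetus*, *venerealis* and intermedius strains and see that it separates them on his agar.

Distinct growth from 1.2% upward, together with positive H2S and selenite tests, would justify "presumptive subsp. *fetus*." Before the stock serves as a subspecies control itself, an outside laboratory should type it genetically.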